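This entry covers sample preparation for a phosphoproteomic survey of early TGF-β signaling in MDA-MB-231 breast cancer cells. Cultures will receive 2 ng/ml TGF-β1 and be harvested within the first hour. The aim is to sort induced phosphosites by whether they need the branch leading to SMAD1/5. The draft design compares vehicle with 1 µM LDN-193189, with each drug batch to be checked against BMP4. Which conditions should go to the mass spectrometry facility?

The batch check uses BMP4, but the survey uses TGF-β. In this line, 1 µM LDN-193189 blocks SMAD1/5 phosphorylation after the former and only lowers it after the latter, so surviving phosphosites could be misfiled as independent of that branch.

Why does some signal remain? Inhibited ACVR1 might still recruit SMAD1/5 for inefficient phosphorylation by neighboring TGFBR1. Alternatively, the dose might not fully inhibit ACVR1 once TGFBR1 has activated it. Neither explanation is certain, and the procedure works under both.

1. Pretreat with 1 µM LDN-193189 plus 0.25 µM SB-431542, because together they eliminate detectable TGF-β-induced phospho-SMAD1/5 and largely spare phospho-SMAD2.
2. Measure the SB-431542 carefully. Its selectivity is relative, and 10 µM silences both branches.
3. Prepare vehicle and combination cultures with and without ligand, so that each induction has its own baseline.
4. Blot a one-hour aliquot for both phospho-SMADs. This verifies the selective block when phospho-SMAD1/5 would be at its peak.
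5. Submit those four conditions, using the combination as the sample with the SMAD1/5 branch off.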